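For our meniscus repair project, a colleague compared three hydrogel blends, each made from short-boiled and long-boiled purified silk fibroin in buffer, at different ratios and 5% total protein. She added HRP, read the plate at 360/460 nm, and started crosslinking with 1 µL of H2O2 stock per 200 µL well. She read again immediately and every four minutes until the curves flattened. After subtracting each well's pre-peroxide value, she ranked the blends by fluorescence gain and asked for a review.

Her subtraction is appropriate. The reason to hesitate over a starting baseline in this assay is decellularized ECM, whose background fluorescence can decline for some ten minutes under HRP and peroxide. A pre-peroxide reading cannot capture that decline, so ECM formulations call for reacting ECM-only wells, zeroed at their lowest point, and a comparison of each blend with its summed components. Both components of her blends are purified silk. There is no ECM background to lose, and the analysis can proceed in the normal way.

1. Confirm from the plate map that all wells had the same HRP and peroxide doses and were read at the same temperature and gain. Differences between curves can then be related to the silk ratio.
2. Keep the pre-peroxide reading as F(0). Her addition changes the volume by about half a percent, which is negligible. A substantial addition would have called for the first reading after dosing.
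3. Calculate F(t) − F(0) well by well, as she did. This removes any difference in initial brightness between the two silk preparations.
4. Average the replicate curves for each ratio and show their spread. Wells filled from the same stocks are technical replicates, so a claim about silk batches in general would need fresh preparations.
5. Rank the blends by their mean gain over the same stretch of the plateau, and avoid ordering any that cannot be distinguished from replicate scatter. If speed matters too, compare the times taken to reach half of that gain.
6. Verify setting by tube inversion or rheometry before choosing a formulation, since a di-tyrosine signal does not by itself demonstrate a stable gel.

She can present the ranking as a comparison of di-tyrosine fluorescence gained, using the baseline she already chose. The plate does not need to be repeated with further background controls.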